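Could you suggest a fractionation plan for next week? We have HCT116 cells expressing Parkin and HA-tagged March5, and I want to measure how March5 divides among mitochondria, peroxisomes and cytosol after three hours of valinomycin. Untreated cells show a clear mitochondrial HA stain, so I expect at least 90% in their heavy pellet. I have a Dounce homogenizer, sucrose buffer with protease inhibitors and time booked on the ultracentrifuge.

Don't count on that 90%. Tagged March5 can detach substantially during preparation despite its four transmembrane segments, so expect a soluble band even without valinomycin. Continued extraction by p97/VCP is a plausible cause.

1. Most importantly, supplement your lysis buffer with 10 µM NMS-873 to inhibit p97, and prepare matched vehicle homogenates. Keep it out of the medium, where it would block the movement you are studying. Work fast on ice.
2. After removing nuclei, collect a mitochondria-rich pellet at 3,000 × g, then a peroxisome-rich pellet at 100,000 × g. Save the supernatant.
3. Probe equal cell equivalents of input and fractions for HA, TOM20, PMP70 and LDH. Expect some peroxisomes in the first pellet, but hardly any mitochondria in the second.
4. Verify that the fractions account for the input. Report release as supernatant/(supernatant + both pellets), and the peroxisome-rich share as second pellet/both pellets.

The inhibitor's own contribution has not been established. If it leaves release unchanged, titrate it and see whether release rises as homogenates stand. Confirm any relocation by microscopy.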